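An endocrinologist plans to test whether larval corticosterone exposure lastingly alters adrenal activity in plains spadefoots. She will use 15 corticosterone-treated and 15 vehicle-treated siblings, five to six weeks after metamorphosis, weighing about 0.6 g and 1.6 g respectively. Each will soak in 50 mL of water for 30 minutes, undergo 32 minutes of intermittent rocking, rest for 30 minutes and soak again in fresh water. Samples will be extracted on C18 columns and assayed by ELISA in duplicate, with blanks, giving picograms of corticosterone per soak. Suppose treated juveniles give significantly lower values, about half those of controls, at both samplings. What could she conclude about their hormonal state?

I'll follow the corticosterone. It leaves the interrenal tissue, circulates partly bound, and is metabolised, excreted or passed across the skin. Only the portion reaching the water is captured on C18 and assayed. Column and container losses should be similar between groups, so I doubt they could produce a twofold difference.

The animal supplying the hormone is another matter, because picograms per soak depend on its size. Treated juveniles have 0.6/1.6, or about 0.38, of the control mass. If release follows surface area, roughly mass to the two-thirds power, I'd expect 0.52 of the control value with identical hormone levels. Metabolic scaling gives about 0.48. Either accounts for the whole result at both samplings. Dividing by mass would instead make treated animals look about a third higher, so even the direction depends on the correction.

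She could conclude that treated juveniles release less corticosterone per animal, but not that their adrenal activity is suppressed. The likeliest reading is smaller animals with broadly similar hormonal states, and the unchanged ratio suggests a similar proportional response to rocking. I'd establish the mass relationship in untreated juveniles spanning both sizes, compare size-matched animals, and check against plasma or whole-body concentrations.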